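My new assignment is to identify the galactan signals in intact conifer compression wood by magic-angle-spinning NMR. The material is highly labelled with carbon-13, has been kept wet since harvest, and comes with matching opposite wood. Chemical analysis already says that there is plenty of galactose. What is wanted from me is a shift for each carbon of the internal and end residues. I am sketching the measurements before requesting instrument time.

Most people would begin by selecting mobile polymers with a short-delay, directly polarised INADEQUATE, as for primary walls. However, keeping compression wood wet does not make its galactan mobile. The chains are constrained and disordered, and their wide lines merge with cellulose. Even cross-polarised INADEQUATE would leave gaps.

What I need is for C4 to show me the rest of its residue. Proton-driven spin diffusion after cross polarisation (CP-PDSD) does that if I limit mixing to 30 ms. I will acquire and process both woods alike, then pull rows at 78.5 ppm for internal, 4-linked galactose and at 69.5 ppm for the ends. From each compression row I will subtract k times the opposite row. Matching the 89 ppm cellulose signal gives my first k, and any peak that wanders when I adjust it gets discarded.

I want a whole galactose pattern in each difference. I won't quantify it, because the reference contains galactan and differs in other polymers.

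Support for this comes only from young pine with severe compression wood. Before committing, I'll compare 1D cross polarisation with direct polarisation at 2 s and 20 s. Sharp galactan lines favoured at 2 s would send me back to INADEQUATE.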